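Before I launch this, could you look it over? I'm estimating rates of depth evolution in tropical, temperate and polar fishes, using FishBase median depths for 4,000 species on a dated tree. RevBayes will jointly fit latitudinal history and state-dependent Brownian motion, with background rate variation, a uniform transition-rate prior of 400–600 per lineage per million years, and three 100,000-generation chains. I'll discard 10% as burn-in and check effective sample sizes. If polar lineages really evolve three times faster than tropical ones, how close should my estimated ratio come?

Let's follow one fish lineage through this model. At 400–600 transitions per million years, it changes latitude zone about every 2,000 years. Along a five-million-year branch, it switches roughly 2,500 times. We label it polar at the tip, but the model says it has only just arrived, and accumulated its depth change across all three zones.

Could the data overrule that? A loose prior might give way, but this uniform prior forbids anything below 400. If we take total branch length as roughly 40,000 million years, we are demanding about 20 million transitions. Hundreds would be plausible, so 400–600 looks like a whole-tree count entered as a rate.

Now every branch spends virtually the same fractions of its time in each zone and gets the same average Brownian rate. We can estimate that average, but cannot separate its components. Real polar acceleration will mostly be absorbed by background rate variation. The chains may stall on such enormous histories, and even good effective sample sizes could just mean that we sampled the prior well.

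So we should not expect to recover three. If the run finishes, the ratio will largely reflect its prior, centred near one with wide uncertainty if the zones have symmetric priors. Before launching, we should divide 400–600 by the actual summed branch length, giving roughly 0.01–0.015 per lineage per million years in our example. Then we check the implied transition counts, try a broader prior and confirm recovery of a simulated threefold difference.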